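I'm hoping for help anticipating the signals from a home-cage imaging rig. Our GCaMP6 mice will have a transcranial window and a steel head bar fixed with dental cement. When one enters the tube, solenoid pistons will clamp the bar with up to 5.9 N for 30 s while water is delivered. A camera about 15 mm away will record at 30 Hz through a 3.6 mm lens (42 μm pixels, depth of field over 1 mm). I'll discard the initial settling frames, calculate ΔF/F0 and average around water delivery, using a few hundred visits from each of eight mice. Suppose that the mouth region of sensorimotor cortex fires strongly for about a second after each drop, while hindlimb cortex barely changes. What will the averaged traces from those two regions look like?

Let's draw the calcium signal first. A second of strong firing makes GCaMP6 fluorescence rise within roughly 100 to 200 ms, stay elevated during the activity, and decay over several hundred milliseconds to a couple of seconds, depending on the variant. Through the skull, we might see a few percent ΔF/F0, and 30 Hz samples that comfortably.

Could the head shift in the clamp and imitate this? Licking is locked to water delivery, so any associated movement would survive averaging. But we have a cemented steel bar held with up to 5.9 N, about twenty times a mouse's weight, and we discard the settling frames. Residual movement is probably tens of micrometres, against a depth of field over 1 mm. Even a 20 μm shift at 15 mm changes collected light by only about 0.3% on a pessimistic inverse-square estimate. We would need hundreds of micrometres to rival the response, and such movement would tend to affect both regions.

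We should also consider blood, because haemoglobin absorbs both the excitation and the emitted light. Increased local blood volume dims the signal, but it generally lags firing by roughly half a second or more and peaks later. With strong activation, it may trim the tail or cause an undershoot, but it is unlikely to erase the early peak. We would want a reflectance correction before interpreting small, late deflections.

So we draw the mouth trace rising promptly after the drop, peaking at roughly a few percent within about a second, and returning towards baseline over the next one to three seconds, perhaps with a shallow dip. We draw the hindlimb trace close to flat, with at most a much smaller deflection from scattered light or shared blood flow changes. The averages should clearly show the regional difference you have supposed.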